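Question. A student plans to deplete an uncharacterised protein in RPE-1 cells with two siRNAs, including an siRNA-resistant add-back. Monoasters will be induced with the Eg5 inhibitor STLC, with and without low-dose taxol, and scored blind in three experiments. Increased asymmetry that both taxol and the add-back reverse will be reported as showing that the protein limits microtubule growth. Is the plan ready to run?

Model answer. Off-target silencing is the familiar objection, but the add-back deals with it.

The weaker point is that an indirect phenotype, plus its reversal by a drug, is being asked to show which way a protein acts. Where losing either of two opposing activities can produce a defect, and one treatment corrects both, neither observation separates them.

This can happen in monastrol-treated HeLa cells, where taxol-rescued asymmetry can follow depletion of a protein that builds and stabilises microtubules. The cause is unknown, the evidence is thin, and other laboratories' results are mixed. It remains to be checked in RPE-1 cells with STLC, but the student could pass every control and still describe a promoter as an inhibitor.

The screen can run, provided that a positive result is reported as involvement in spindle microtubule dynamics, with direction undetermined. The intended conclusion needs independent assays. The student should follow spindle regrowth after an hour on ice, including time zero, where slower recovery after depletion would suggest support for assembly. Purified protein should be tested at 1 µM with 1 mM GTP at 37 °C, using tubulin too dilute to assemble alone to detect promotion, and enough for controls to assemble to detect inhibition. A role can be assigned when the two approaches agree, and any statement about plus-end speed requires EB3 tracking in mitotic cells.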